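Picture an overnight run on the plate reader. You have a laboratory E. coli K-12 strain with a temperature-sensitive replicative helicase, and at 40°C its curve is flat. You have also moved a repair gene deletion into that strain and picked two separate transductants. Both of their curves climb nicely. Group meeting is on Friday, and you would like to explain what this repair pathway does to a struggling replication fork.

Before drawing a model, find out whether the helicase came back. Such proteins are often unstable, and sick cultures select for mutations that restore them. That can happen in both of your transductants. So warm those two, the parent and the wild type until the parent's helicase is depleted, then immunoblot with a loading control. If the transductants keep theirs, report rescue associated with restored protein and shelve the model. Either a suppressor or the deletion could be responsible. If levels match the parent's, you still need genetic tests, starting with putting the gene back.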